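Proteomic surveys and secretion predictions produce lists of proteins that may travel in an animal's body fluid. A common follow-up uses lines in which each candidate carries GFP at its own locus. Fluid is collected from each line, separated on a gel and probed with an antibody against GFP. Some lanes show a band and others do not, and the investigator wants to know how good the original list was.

The fraction of lanes with bands reflects both the list and the assay. Tags can disrupt folding or secretion, processing can remove them, and background can hide scarce proteins. Half or more of real circulating proteins may be missed. That figure rests on limited evidence, so measure your own miss rate.

Choose at least five independently established circulating proteins with comparable endogenous tags, spanning the candidates' abundance, size and processing. Using only abundant proteins will probably flatter the assay. Process all lines identically, including an untagged line for background and an intracellular GFP line for leakage. Count reproducible bands of the expected size that are absent from the untagged line and exceed leakage.

If k of n known proteins appear, with every failure kept in n, sensitivity is s = k/n and the false-negative rate is 1 − s. Even a perfect list of N candidates yields only about N × s detections. A count near that is compatible with a good list, while a much lower count suggests false candidates or easier controls. Each blank remains inconclusive, and high transcript abundance should not be assumed to make it decisive.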